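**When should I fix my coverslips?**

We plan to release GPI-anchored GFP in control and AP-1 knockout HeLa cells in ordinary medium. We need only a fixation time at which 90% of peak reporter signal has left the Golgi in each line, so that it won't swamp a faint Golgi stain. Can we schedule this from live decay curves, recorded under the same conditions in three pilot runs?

**Best answer**

A knockout paired with a bulk readout does invite caution, since a backup can conceal what was lost. In Candida yeast, one regulator keeps a gene responding to cyanide after another is deleted. Similarly, microtubule-dependent tubules can empty the Golgi without AP-1. But that misleads only when you infer a component's importance from the total. You just need the fluorescence gone, and cargo leaving by tubules counts as much as any other.

Use your curves as planned. In each run, subtract background and read off the time from release until the signal falls to a tenth of its peak. Take the latest time across runs and lines, add a small margin, and fix everything then.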